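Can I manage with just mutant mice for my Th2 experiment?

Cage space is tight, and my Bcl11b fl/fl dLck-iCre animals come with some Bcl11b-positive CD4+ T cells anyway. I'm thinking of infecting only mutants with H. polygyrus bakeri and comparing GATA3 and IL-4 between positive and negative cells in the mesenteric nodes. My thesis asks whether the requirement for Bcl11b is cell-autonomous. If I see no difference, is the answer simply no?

Your positive cells come from incomplete deletion, and they respond inside a node dominated by deleted cells. Keeping the protein doesn't make them normal. With your driver and worm, these escapers also slide towards low GATA3, and fewer of the GATA3-high ones make IL-4. Expect the two gates to look similar even though mutant cells do have a cell-autonomous defect. Your shortcut would put the wrong answer in your thesis.

Spend your first spare cages on separate controls infected in parallel, ideally Cre-positive with no floxed allele. Check your escapers against their CD4+ T cells. If the escapers do worse, "no difference" inside the mutant can't exclude autonomy.

For autonomy itself, make mixed bone marrow chimeras. A setup that works is lethally irradiated CD45.1 recipients, a 1:1 blend of CD45.1/CD45.2 Cre-negative floxed and CD45.2 mutant marrow, and at least eight weeks before infection. Drop the recipient's cells using the CD45 stains, then score GATA3+ IL-4+ cells among each donor's CD4+ T cells. Mutants doing worse than responding controls in one mouse have a defect of their own.

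Book the extra cages before you infect anything.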